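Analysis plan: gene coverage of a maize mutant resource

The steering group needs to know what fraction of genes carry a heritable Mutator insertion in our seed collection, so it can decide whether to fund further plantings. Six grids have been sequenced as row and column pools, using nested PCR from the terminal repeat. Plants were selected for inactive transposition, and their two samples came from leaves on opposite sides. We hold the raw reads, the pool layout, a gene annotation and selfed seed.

The usual first pass would keep sites with two junctions and a read count expected of a heterozygote. That would understate gene coverage and could prompt unnecessary planting. Recovery differs by orders of magnitude between junctions, even within one insertion, and the two-junction rule alone could cost roughly a quarter of real sites. Because recovery of each insertion is reproducible between pools, we will use row and column replication as our evidence.

Read processing. Reads must contain transposon bases beyond the primer and align from near the junction. Reverse-read starts will move eight bases left, giving both sides of the nine-base duplication one coordinate. We will retain reads with up to four equally good alignments, select each insertion's best-supported location and flag ties. Positions within about three bases will merge only when they share pools.

Calling. This stage matters most. Both ends will be summed, with the second junction treated as optional. Normalized counts will equal raw count × mean pool total ÷ that pool's total. A low floor will be derived from background in unrelated pools. Within each grid, sites exceeding it in exactly one row and one column will be called germinal, with no requirement for twofold agreement. Single-axis sites will be excluded as probably somatic, and ubiquitous sites listed as ancestral. Sites in several rows and columns will count once as shared germinal insertions, pending genotyping of carriers.

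Checks. Row and column counts should correlate, and calls should be evenly distributed. We will inspect intersections of pools with excess single-axis sites, which suggest continuing transposition. Since end bias is protocol dependent, we will measure ours among two-axis calls. Progeny tests will include weak and one-ended sites, as inheritance is otherwise only inferred.

Reporting. Coverage will be the number of genes with a germinal insertion divided by all annotated genes, with ambiguous placements reported separately.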